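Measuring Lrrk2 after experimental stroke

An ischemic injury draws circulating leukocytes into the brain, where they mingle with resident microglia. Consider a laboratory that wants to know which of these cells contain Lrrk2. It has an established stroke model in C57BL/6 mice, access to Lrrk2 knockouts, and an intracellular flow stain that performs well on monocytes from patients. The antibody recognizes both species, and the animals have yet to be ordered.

A quick comparison of wild types with knockouts could label every population negative although the protein is present. Mouse macrophages in culture contain around a fifth as much LRRK2 as human ones, and so little may disappear into background. Another clone is unlikely to cure a shortage of antigen.

The decisive step is therefore the animal order. Make the measurements in BAC transgenics that overexpress unmutated mouse Lrrk2 under its own promoter (JAX 012466), bringing macrophages to about the human level. Obtain knockouts for every run and a few nontransgenic littermates as well.

Before any surgery, establish the stain on spleen. Label surface markers, fix, permeabilize and titrate Alexa Fluor 647-conjugated c41-2. Keep the concentration giving the widest separation between transgenic and knockout live CD45-positive, CD11b-positive cells. Separation of transgenics alone places native protein below the detection limit. If even transgenics overlap knockouts, troubleshoot the stain.

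Healthy perfused brain yields very few monocytes, so confirm that the injury has recruited them by the chosen collection time, and include sham controls. Take blood, perfuse and dissect. Digest with 1 mg/mL collagenase IV and 20 µg/mL DNase I for 35 minutes at 37°C, checking that this midbrain recipe suits the injured tissue.

Among CD11b-positive cells, exclude Ly6G-positive neutrophils and distinguish CD45-low microglia from CD45-high infiltrates. Retain infiltrates with and without Ly6C, since those without it can be richest in Lrrk2.

For each tissue and population, specific signal equals transgenic median fluorescence minus the corresponding median from knockouts handled alongside. Look for signal in both monocyte-enriched subsets and little in microglia or T cells, then compare infiltrates with that animal's blood.

Support for this approach is narrow, so verify the pattern in a stroke pilot. Describe the results as overexpression, which may change cell behavior. Questions about native amounts call for immunoblots of sorted cells.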